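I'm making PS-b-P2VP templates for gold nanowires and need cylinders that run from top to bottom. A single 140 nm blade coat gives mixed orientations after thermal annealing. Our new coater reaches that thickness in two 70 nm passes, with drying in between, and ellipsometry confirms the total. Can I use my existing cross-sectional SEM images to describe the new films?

Image the new films, because equal thickness does not guarantee equal orientation. Each coat may microphase-separate before the boundary heals, selecting an orientation that survives long annealing. Anneal a lone 70 nm coat first. If its cylinders stand vertically, predict that both layers will do likewise, then register and fuse. Test that joining by comparing cross-sections of stacked and single 140 nm films, quenched early and after the full anneal. Layering can also favor horizontal cylinders. This mechanism is inferred from PS-b-PMMA, so your polymer needs its own check.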